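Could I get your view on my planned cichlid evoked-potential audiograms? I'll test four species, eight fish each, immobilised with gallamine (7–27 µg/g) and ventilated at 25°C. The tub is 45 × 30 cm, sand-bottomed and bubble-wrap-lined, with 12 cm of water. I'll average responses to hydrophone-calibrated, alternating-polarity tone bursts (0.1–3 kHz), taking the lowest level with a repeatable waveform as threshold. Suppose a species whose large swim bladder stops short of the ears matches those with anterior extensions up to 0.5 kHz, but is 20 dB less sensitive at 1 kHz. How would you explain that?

Consider the fish as it passes through the experiment. It is netted, injected, positioned in shallow water and ventilated at a suitable temperature. Gallamine blocks neuromuscular transmission while leaving the auditory response essentially intact, and the closed cichlid swim bladder cannot release gas through a duct during handling. Gradual hypoxia or gas resorption could raise thresholds, but would have to produce a tenfold pressure difference at 1 kHz in one species while sparing its lower frequencies. That is unlikely in ventilated fish, and repeating an early frequency at the end would reveal deterioration.

During each burst, the electrodes could also pick up stimulus voltage or vibration. Alternating polarity cancels most of this, while the neural response, including its doubled-frequency component, survives. Residual artefact would have to mimic 20 dB of extra sensitivity specifically in species with extensions, despite a shared apparatus, which is implausible.

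The fish also experiences particle motion, which a hydrophone does not measure. At roughly 0.1–0.2 kHz, direct stimulation of the otolith organs may contribute to similar thresholds. With consistent positioning, however, all species receive the same field, so tub acoustics mainly limit the absolute values.

The likeliest explanation is therefore a real difference in bladder–ear coupling. A large bladder pulsates under sound pressure and transmits enough motion through the intervening tissue to support good hearing up to 0.5 kHz. That motion falls steeply with distance, and at 1 kHz, where the ear is intrinsically less responsive, bringing gas close to it becomes more important. Bladder size can thus support lower-frequency sensitivity while anterior extensions widen the bandwidth, although a four-species comparison supports this mechanism without proving it.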